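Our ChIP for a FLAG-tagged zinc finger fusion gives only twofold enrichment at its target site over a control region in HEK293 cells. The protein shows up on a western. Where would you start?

My first suspicion would be too much protein. An overexpressed zinc finger occupies many weaker sites and crosslinks nonspecifically, raising your control signal once the target is saturated. A western also doesn't show that it is nuclear or binds DNA.

Start by expressing your existing qPCR data as percent input, ideally beside an anti-FLAG ChIP from untransfected cells and two more negative regions. Run a FLAG immunostain too. Then work through these possibilities:

1. If target and controls are both well above untransfected cells, suspect excess protein. Try five- and twentyfold less plasmid, topped up with empty vector, or a weakly induced stable line. The stable line also helps if staining shows only a few very bright cells.

2. If untransfected cells give similar signal, the background comes from the IP. Use magnetic protein G beads with 2 to 5 µg of M2 antibody per 25 µg of chromatin, and include 500 mM NaCl and LiCl washes. Negative regions should usually recover less than about 0.05% of input.

3. If recovery is low everywhere, suspect fixation or tag capture. Use fresh 1% formaldehyde for 10 minutes, shear to 200 to 500 bp, and keep the amplicon within about 100 bp of the site. Blot the IP and unbound fractions, and switch to 3xFLAG if a single tag pulls down poorly.

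4. If the IP works but the target stays low, the protein may not be binding. Add an NLS if staining is cytoplasmic, confirm the site is intact in your cells, and check HEK293 accessibility data. A reporter or gel shift with intact and mutated sites tests recognition directly.

For the next run, I'd compare three plasmid doses with untransfected cells and include H3K4me3 ChIP at an active promoter as a process control. If enrichment stays at twofold despite good binding in the reporter assay, try CUT&RUN, which avoids crosslinking, or retarget to more open chromatin.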